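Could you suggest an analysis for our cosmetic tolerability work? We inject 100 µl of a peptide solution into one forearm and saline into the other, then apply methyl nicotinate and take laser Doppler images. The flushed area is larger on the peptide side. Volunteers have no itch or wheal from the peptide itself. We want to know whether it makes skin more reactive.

Comparing the two challenged arms is customary, but it counts any flare from the peptide as extra reactivity. Symptom-free injections can flare: saline gives about 3 cm², and 1 mg of furosemide roughly twice that. Findings vary between labs, and your peptide needs its own measurement.

First image peptide and saline without nicotinate, matching volumes and scan times. Then calculate, per volunteer, (peptide with nicotinate − saline with nicotinate) − (peptide alone − saline alone). A result near zero gives no evidence of increased reactivity, though overlapping areas may not simply add.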